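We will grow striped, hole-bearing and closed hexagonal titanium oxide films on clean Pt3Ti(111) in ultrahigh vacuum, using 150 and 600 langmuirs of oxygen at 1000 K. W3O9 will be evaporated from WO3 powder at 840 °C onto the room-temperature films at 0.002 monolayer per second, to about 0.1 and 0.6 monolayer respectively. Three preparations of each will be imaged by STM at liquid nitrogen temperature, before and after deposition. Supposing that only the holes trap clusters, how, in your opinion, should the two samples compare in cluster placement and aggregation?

I picture a W3O9 cluster landing at room temperature and wandering until something holds it. On the striped film it should soon meet a hole, whereas on the closed film it mostly meets other clusters.

Could the deposition rate dictate the pattern instead? The doses take about 50 and 300 seconds, and each cluster-sized patch receives an arrival only about once in 500 seconds. Holes should be just nanometres apart, so even a sluggish cluster making a few hops per second would roughly find one within seconds to tens of seconds. Arrival would have to be far faster, or clusters nearly immobile, to defeat trapping. Flux may affect island size and number on the closed film, but it is identical for both samples and is unlikely to reverse the contrast.

I also notice that coverage differs sixfold, and crowding itself encourages contact. That prevents me from assigning the whole difference in aggregation to the holes, which would need matched coverages. It does not obscure whether clusters occupy holes, since the images before and after deposition reveal the site pattern.

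I therefore expect the striped film at 0.1 monolayer to carry mostly separate clusters seated in holes, lined up along the stripes, with little aggregation unless holes fill locally. On the closed hexagonal film at 0.6 monolayer, I expect clusters to gather into aggregates or islands on the terraces, possibly locally ordered, without that hole-directed placement.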